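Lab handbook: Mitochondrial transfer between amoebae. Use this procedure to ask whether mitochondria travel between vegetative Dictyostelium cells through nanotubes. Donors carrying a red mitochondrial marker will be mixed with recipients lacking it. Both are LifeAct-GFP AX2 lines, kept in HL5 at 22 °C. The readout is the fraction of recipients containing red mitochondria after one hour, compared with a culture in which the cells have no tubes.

The customary way to remove tubes is latrunculin B, but in these cells it multiplies them. At 10 µM, expect a more than tenfold rise, with roughly a third of cells connected. These tubes can contain mitochondria, although it is uncertain whether transfer increases. Our control is 50 µM cytochalasin D, checked as follows for each strain.

1. Use vegetative cells in HL5 at 22 °C and exposures of 20 to 60 minutes. The drug effects are known within these limits and cannot be presumed for other media or developing cells.
2. Prepare four dishes containing vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, or both drugs. Equalize DMSO so that solvent cannot explain a difference. Treat for the hour the assay will take.
3. Count tubes while the cells are alive, because fixation damages them. Use brightfield or a freshly applied membrane stain, so that losing an actin signal is not mistaken for losing a tube.
4. Give most weight to the dish with both drugs. Untreated cells offer only about one tube per hundred cells, which is easily confused with none. Cytochalasin D leaves no detectable tubes even with latrunculin present, so this dish against latrunculin alone gives a clear contrast.
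5. Wash out the drugs and confirm that normal shape and movement return. Nobody should take health at this cytochalasin dose for granted, and injured cells make a poor control. Most of the extra latrunculin tubes should go within 30 minutes.
6. Plan to film mitochondria passing along tubes as well as counting recipients. Cytochalasin D can affect engulfment and motility, so fewer red recipients alone will not identify the route.
7. Approve cytochalasin D for the assay when tubes persist or rise with latrunculin alone, vanish in both cytochalasin dishes, and the cells recover. If tubes remain or recovery fails, alter the dose or inhibitor and return to step 2.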